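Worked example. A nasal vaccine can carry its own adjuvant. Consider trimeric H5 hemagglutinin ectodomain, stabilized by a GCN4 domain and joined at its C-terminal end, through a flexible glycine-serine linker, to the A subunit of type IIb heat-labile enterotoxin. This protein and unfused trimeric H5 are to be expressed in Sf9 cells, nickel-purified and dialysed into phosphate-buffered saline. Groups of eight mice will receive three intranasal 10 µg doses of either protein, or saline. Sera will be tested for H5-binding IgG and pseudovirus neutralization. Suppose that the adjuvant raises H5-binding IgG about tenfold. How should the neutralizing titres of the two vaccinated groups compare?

The fusion group should have clearly higher neutralizing titres than the group given unfused H5. A rise of several-fold to around tenfold is a reasonable rough expectation, while saline controls should remain at background.

Neutralization in this assay comes mainly from antibodies to the hemagglutinin head, which block attachment to sialic acid. Soluble protein given nasally without adjuvant is a weak immunogen. An adjuvant that raises binding IgG tenfold should raise these head-directed antibodies along with the rest, provided both proteins display the same surfaces.

Might the enterotoxin subunit cover the receptor-binding site or distort the trimer? It is attached at the C-terminal end, at the base of the stalk where the membrane would normally be, whereas the receptor-binding site is at the opposite tip, roughly 13 nm away. The flexible linker lets the partners fold separately, and GCN4 holds the trimer together in both constructs, which are made and purified in the same way. There is little reason to expect the important epitopes to differ.

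The extra binding antibody should therefore bring extra neutralizing activity. The two fold changes need not match exactly, because only some binding antibodies neutralize, and some mice given unfused H5 may fall below the assay's detection limit.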